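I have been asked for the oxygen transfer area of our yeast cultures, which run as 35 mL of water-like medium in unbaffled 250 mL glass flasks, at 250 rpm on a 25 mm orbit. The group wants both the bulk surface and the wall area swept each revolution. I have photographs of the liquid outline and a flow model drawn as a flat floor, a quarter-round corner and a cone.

The swept area depends on how high the liquid climbs, so I need that right before integrating anything. My concern is the drawing. A quarter-round ends vertically while the cone leans inward, leaving a kink that glass lacks. The wall moves by less than a millimetre, yet the simulated crest and tail can drop by up to about 15 mm. I would then report too little swept wall.

I will measure the maximum inner radius R, corner radius r and cone angle α from vertical. Then I will extend the arc through 90° + α, starting the cone at height r(1 + sin α) and radius R − r(1 − cos α).

After rerunning, I will trace liquid fraction 0.5 just inside any wall film and compare leading edge, crest and tail with the photographs. I want a crest no more than about 3 mm low and no false shoulder at junction height. The kink's effect is poorly mapped across operating conditions, so I will overlay both runs to see ours. The areas will come from the smooth model.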